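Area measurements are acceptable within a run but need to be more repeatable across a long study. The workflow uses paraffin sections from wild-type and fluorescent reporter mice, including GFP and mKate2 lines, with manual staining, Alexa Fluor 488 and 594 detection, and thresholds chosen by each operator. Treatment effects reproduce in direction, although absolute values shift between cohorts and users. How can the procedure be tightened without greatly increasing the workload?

Replace operator-chosen thresholds with one scripted rule, which should remove much of the user variation and save time. A reasonable starting point is the mean of each run's negative control plus three standard deviations. Test it on images from several cohorts, then lock it in QuPath or Fiji, along with the rules for outlining tissue. You can reanalyse existing images the same way.

Next, include a section from the same reference block in every run to reveal staining drift, and agree limits for repeating a run. Keep exposure and illumination fixed, avoiding saturation. Standardise fixation time, section thickness, retrieval and incubations, buy enough of each antibody lot for the study, and stain sections soon after cutting.

mKate2 can stay fluorescent through paraffin processing and shares the 594 channel, so assume it inflates your area until controls show otherwise. Survival may vary with fixation and retrieval, and GFP may behave differently, so check a no-primary section from each reporter line against wild type once, in both channels at matched exposure. If you find reporter signal, move that marker to 647 for all groups and check for bleed-through, since thresholds can't separate similarly bright signals.

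Finally, balance treatments and genotypes across runs, analyse blind, and include run as a blocking factor. Some shift in absolute values will remain, so report effects relative to controls stained alongside.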